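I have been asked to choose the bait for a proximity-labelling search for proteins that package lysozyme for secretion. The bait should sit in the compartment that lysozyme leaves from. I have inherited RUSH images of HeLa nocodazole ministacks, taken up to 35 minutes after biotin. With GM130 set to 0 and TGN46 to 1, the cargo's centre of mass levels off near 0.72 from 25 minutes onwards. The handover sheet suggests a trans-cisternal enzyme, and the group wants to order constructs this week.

A centre of mass is Σfᵢxᵢ, each pool's position weighted by its share of the cargo, so it can fall where little cargo actually sits. I would get 0.72 from 28% at the cis face and 72% in the trans-Golgi network (TGN). Since biotin release is effectively irreversible, the ER is probably still feeding these stacks. If I take the number literally, I could build the whole search around the wrong compartment.

First, and most urgently, I need a chase of at least 60 minutes. I will stop when the ER is drained and Golgi fluorescence is still measurable. Cycloheximide will curb new synthesis, but it won't remove the backlog.

Second, I will measure galactosyltransferase alongside the two existing markers. Does lysozyme line up with it early and pass it later? I will look at single stacks too, because broad profiles would hint at mixed pools.

Third, I need immunogold electron microscopy within the plateau. I will orient stacks by GM130, define the TGN as the tubulovesicular region past the final cisterna, and tabulate gold percentages by compartment for more than 15 stacks. Distinct cis and TGN peaks would explain the average. This matters especially for soluble lysozyme, as the evidence for late TGN overlap comes from membrane-anchored cargoes.

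Fourth, I will add a furin site positioned for an obvious band shift and blot cells and medium over time. Mostly full-length protein inside and only processed protein outside would support passage. Full-length protein outside could mean bypass, incomplete cleavage or lysis. Furin also works after the Golgi, so this blot cannot stand alone.

If imaging, ultrastructure and processing all indicate passage, I will recommend a TGN bait, noting that the exact budding site needs correlative light and electron microscopy. Results from other labs are mixed, so I must check our own cells before we order.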